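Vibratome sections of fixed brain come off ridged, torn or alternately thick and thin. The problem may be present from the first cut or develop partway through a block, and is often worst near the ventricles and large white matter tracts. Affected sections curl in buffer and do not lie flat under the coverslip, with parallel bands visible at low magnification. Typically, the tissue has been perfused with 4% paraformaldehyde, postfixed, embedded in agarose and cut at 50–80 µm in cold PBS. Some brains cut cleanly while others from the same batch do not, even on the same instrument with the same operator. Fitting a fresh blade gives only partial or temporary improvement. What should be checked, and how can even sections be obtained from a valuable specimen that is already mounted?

The likeliest cause is uneven fixation, given that brains from one batch behave differently, followed by movement of the tissue in its mount. Soft or loose tissue is pushed ahead of the blade and springs back, producing ridges and alternating thickness. Stop cutting, retract the blade and nudge the specimen gently with a brush.

- If the brain is soft or pink inside, it is probably underfixed. Remove the agarose, postfix in fresh 4% paraformaldehyde overnight at 4°C, rinse and re-embed. Extra fixation can weaken staining of sensitive antigens.
- If the brain moves within the agarose, re-embed it. Remove loose meninges, which snag on the blade, blot the surface and use 4% low-melting agarose at about 37 to 40°C, filling any exposed ventricles.
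- If the whole block rocks, reglue a flat base to a dry plate with a thin film of cyanoacrylate. Keep it about 5 mm tall, or glue an agarose support behind it.
- If everything is firm, check the blade clamp, plate and clearance angle, then cut plain agarose. Ridges there implicate the instrument or settings.

For the valuable specimen, first try what can be done in place, provided it is firm and secure. Fit a new blade, replace the bath with ice-cold PBS, slow the advance to about 0.1 to 0.2 mm/s and use roughly 1 mm amplitude. Increase thickness to 100 µm if the experiment allows, and rotate the plate so that the blade meets the troublesome tract from another direction. Keep every section in order, and stop to refix or remount if two or three more fail.

If it still will not cut, remove the agarose, sink it in 30% sucrose and section it frozen at 40 to 50 µm on a sliding microtome, unless it is needed for electron microscopy. Curled sections are often usable if stained free-floating, brushed flat on a charged slide and allowed to adhere before coverslipping.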